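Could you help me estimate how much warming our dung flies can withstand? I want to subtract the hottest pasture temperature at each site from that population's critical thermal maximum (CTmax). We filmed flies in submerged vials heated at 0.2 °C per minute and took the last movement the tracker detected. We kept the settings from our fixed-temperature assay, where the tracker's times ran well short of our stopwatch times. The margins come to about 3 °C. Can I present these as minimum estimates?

No, because your margins may be too generous. Missed twitches shorten static times, but on ramps, false detections after coma probably dominate and raise CTmax. An artifact fifteen minutes late would account for your entire margin.

First, film empty vials through the full ramp and derive a new noise threshold. Next, rescore, reviewing endpoints that trail the collapse in activity. Finally, score flies from every population by eye and check automated minus manual CTmax before calculating margins. Support for this upward bias is narrow, so measure yours, as there is no standard correction.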